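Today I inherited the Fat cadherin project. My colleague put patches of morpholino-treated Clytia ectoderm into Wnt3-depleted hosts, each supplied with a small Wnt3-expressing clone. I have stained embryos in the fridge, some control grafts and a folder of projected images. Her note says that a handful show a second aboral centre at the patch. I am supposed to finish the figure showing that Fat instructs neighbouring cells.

Why only a handful? A patch that never settled into the sheet can make an aboral centre with Fat intact, and the host will propagate that orientation widely. Her projections cannot tell me whether these patches stick out.

So my first job is remounting with spacers and imaging actin in depth, controls included. I will have a labmate who hasn't seen the polarity mark every mound, rosette and smooth boundary wrapped in elongated cells, using ungrafted regions for comparison. Those embryos get their own panel and a tally per treatment. The claim must stand on the flush ones, and I may need more controls.

Then I can measure centroid-to-basal-body angles around each patch. If Fat behaves like Strabismus or Flamingo, I expect reversal aborally with undisturbed oral and lateral cells. A false centre also reverses aboral cells, so the flanks matter. I will note where the Wnt3 clone sits, since a close one could conceal an effect.

Those expectations have slender support, and Fat might really make a pole. I would believe it if it appeared around integrated patches, stayed absent from controls and recurred in flat 16-cell injection mosaics.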